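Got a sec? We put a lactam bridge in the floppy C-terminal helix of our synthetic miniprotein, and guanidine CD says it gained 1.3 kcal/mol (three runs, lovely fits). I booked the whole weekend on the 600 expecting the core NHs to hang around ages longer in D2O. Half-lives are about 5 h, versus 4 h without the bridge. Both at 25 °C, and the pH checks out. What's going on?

My bet is that the bridge mostly stabilizes the floppy helix, and the CD fit counts that as a global gain. The 222 nm signal sees every helix, while your core NHs report on the last structure to open. The full 1.3 kcal/mol would have stretched 4 h to about 36 h, whereas 5 h amounts to just 0.13 kcal/mol, which a 0.1 unit pH difference could produce.

Before booking more time, convert your rates to opening free energies with RT ln(kint/kobs) and compare them with the CD values. The mismatch alone doesn't prove the cause, so I'd consider these in order:

- The guanidine number overstates the core's gain in water. Helix melting and core unfolding can blend into one smooth curve, so lovely fits don't prove two-state behavior. Compare m-values, then follow fluorescence or near-UV CD if you have a buried aromatic, looking for a smaller shift than at 222 nm. Try urea too, since guanidine screens electrostatics, which matters if the lactam replaced a charged pair.

- The core opens without the helix melting. A lactam that helps the closed and open states equally won't slow exchange. Opening energies well below both CD values suggest partial unfolding, while agreement for the parent alone fits either an inflated CD gain or a bridged helix that survives global unfolding in water. Repeat exchange at two or three guanidine concentrations below the transition and look for a widening gap.

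- Exchange is EX1, so you're measuring only the opening rate and missing faster refolding. That's unlikely for a fast-folding miniprotein, but easy to test. Raising the pH by half a unit should triple EX2 rates and leave EX1 rates roughly alone. If it is EX1, work at lower pH.

With these half-lives, overnight 1D series should do if a few core NHs are resolved. Sample both proteins on the same schedule, aiming for rates good to about 5%. Use deuterated guanidine and recheck the pH after adding it.

Look for larger effects near the lactam. Catch that helix's NHs with early 1Ds, and compare its alpha proton shifts and NOEs with and without the bridge. More helix with nearly unchanged core protection is a perfectly reportable result, with the 1.3 kcal/mol described as an apparent gain from guanidine denaturation.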